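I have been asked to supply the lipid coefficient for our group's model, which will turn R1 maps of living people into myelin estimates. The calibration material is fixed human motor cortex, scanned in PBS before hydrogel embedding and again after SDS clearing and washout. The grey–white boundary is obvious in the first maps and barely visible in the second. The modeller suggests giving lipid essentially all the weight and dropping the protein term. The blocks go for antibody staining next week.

Any error in this coefficient will pass into every myelin map, so I need to know what else changed between the scans. The big thing is size. Cleared blocks can reach about triple their volume, and they stay enlarged in PBS. Under simple dilution, a true 30% residual contrast could look like 10%. We might drop the protein term merely because the protein has been spread through more water.

I need to see these blocks at their original size, so staining must wait. I will soak them in 47.5% 2,2′-thiodiethanol (TDE) until volume and rates stop changing, then rescan. Segmenting grey and white matter at all three stages will tell me whether each is back near baseline. Every session needs a vial of its medium, and I will check that the earlier ones had one.

Next I will take C = R1(white) − R1(grey) and work out 1 − C(after)/C(baseline), once for PBS and once for TDE. If contrast returns, protein and water differences are plausible sources.

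I can also try an unvalidated dilution check. For each tissue I compute (tissue rate − medium rate) × (current volume/baseline volume), then subtract grey from white. Similar corrected contrasts in PBS and TDE would favour dilution. A mismatch would point to the solvent or a poor correction.

Even the TDE figure won't be purely lipid. TDE changes relaxation and has its own proton signal, so I must look at the vial and echo decays. I also want adjacent tissue checked for leftover white matter lipid and lost iron, particularly if we later model R2*.

The modeller will get both fractions and a request to run the calibration with each, keeping the protein term for now. Recovery in TDE is only thinly documented, so its size has to come from our own scans.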